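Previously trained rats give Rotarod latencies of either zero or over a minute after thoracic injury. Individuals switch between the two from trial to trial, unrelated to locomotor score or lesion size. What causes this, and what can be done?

The zeros are most likely refusals. Even well-trained rats may not try to hold on after injury, or may jump to end the trial. Thoracic lesions spare the forelimbs, so a rat that is trying should grasp with its forepaws. This criterion isn't validated, so have two blinded raters check agreement.

Record grasp and effort separately from latency, with rules fixed beforehand. Trying but being unable to stay on scores 0 s. Otherwise, rest a non-trier and retry up to twice, checking for pain and that it can grip a cage lid. Never return jumpers directly to the home cage. Leave persistent refusals blank, since zeros add variance and dilute group differences.

The next possibility is failed starts, from releasing a rat before its hindpaws are placed. Use one handler, place it on a stationary rod facing against the rotation, support it until all four paws are positioned, then accelerate from about 4 rpm. Allow two recorded restarts for misplacement. Spasms or a full bladder can also spoil trials, so express bladders beforehand and rest animals ten minutes between runs.

Film from the side to separate these. Refusers let go or launch, failed starts show misplaced feet, and spasms show as sudden extension. Check that a dangling tail isn't tripping the timer, and watch the long trials too, since clinging or riding on the belly inflates latency. End those at the first full passive rotation.

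Average attempted trials, report refusals by group, and reanalyse with refusals as zero, since they may reflect impairment. For existing unfilmed data, report the proportion of zeros and the remaining latencies separately. If the split persists, use BBB plus horizontal ladder errors in rats that can step.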